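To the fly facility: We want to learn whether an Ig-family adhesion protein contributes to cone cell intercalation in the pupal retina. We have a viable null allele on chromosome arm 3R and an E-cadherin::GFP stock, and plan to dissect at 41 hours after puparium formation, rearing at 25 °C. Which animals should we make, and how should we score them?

Intercalation replaces one contact with another, so you are studying a contest between junctions. Weakening all the contestants equally can leave the winner unchanged. That is probably why retinas mutant throughout for the adhesion gene roughest intercalate normally, while loss from particular cells disrupts the exchange. Your homozygotes could likewise make an influential protein look dispensable.

We therefore suggest mosaics alongside them. Recombine your allele onto FRT82B and induce small, marked FLP clones. In every ommatidium, record the genotypes of the four cone cells and the two primary pigment cells around them. Classify clusters by whether the mutant cells are losing contact, gaining contact or surrounding the group, and by whether one or both of a pair are affected. Report the defective fraction for each class separately, beside those for homozygotes and for fully wild-type clusters in the mosaic retinas.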